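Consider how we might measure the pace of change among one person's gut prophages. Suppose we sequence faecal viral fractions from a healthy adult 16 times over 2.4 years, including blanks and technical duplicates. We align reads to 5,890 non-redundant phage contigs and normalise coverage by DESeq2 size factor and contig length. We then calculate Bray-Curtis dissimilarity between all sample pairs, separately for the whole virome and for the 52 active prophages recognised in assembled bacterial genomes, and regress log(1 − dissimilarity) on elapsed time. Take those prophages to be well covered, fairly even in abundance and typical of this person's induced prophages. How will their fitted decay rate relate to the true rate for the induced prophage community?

Let's follow a prophage from its host to the slope. It is induced, packaged, shed, recovered in the viral fraction and sequenced. We lose some particles along the way, but a steady recovery bias mostly changes the weight each phage gets. Dormant copies stay behind with the bacteria, which suits a question about induced prophages. Leftover bacterial DNA could add a falsely stable signal, but it would have to rival the particle-derived reads, which is unlikely for well-covered, active prophages in a purified fraction.

Next we map and normalise. Length correction is constant for each contig. Size factors can wobble between samples, and Bray-Curtis will register that as change. However, wobble unrelated to elapsed time mainly lowers the intercept, as does the technical noise we see in our duplicates. We would need a sustained drift to bias the slope much, and nothing here suggests one. Repeating the calculation on proportions within the 52 would show whether composition or total abundance is changing.

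Now we leave most contigs behind, so could using 52 instead of 5,890 itself alter the rate? Bray-Curtis similarity is the summed shared abundance divided by the average summed abundance of the two samples. Taking a representative subset shrinks the numerator and denominator together, so the number of contigs has no built-in effect. We could be misled if a few phages dominated, if low coverage caused dropouts or if the subset were unusually persistent, but our assumptions exclude those cases. What remains is sampling scatter and a small ratio bias.

We should therefore get a fitted decay rate close to the true rate for the induced prophage community, with no substantial systematic shift in either direction. It will be less precise than a complete census, and a clear difference from the whole virome would not be explained by subset size alone.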